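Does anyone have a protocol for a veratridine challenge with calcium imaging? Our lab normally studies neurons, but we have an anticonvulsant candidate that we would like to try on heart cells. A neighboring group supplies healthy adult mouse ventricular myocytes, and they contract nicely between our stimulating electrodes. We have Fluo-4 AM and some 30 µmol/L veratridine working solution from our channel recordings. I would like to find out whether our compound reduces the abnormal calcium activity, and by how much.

Make a much weaker solution, around 20 nmol/L. Yours is 1,500 times stronger and will probably cause irreversible hypercontracture. In an unpatched, beating myocyte, even a few persistently open channels add sodium beat after beat, and sodium/calcium exchange converts this into a rising calcium load. Potency in channel recordings is therefore a poor guide to the dose that disrupts rhythm.

1. Incubate with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Use 1 Hz pulses about 10% above threshold, weak excitation light, and at least 20 frames per second. Select cells with uniform transients and nothing between them.

2. Titrate against the number of unpaced peaks, which matters more than anything else here. Expect 20 nmol/L to act within minutes. Back off if cells begin to ball up, and increase in small steps only if they keep perfect time. You need continuing events and survival to the end. This starting dose has not been widely tested, so confirm it yourself, and repeat the titration if you change species, temperature, bath calcium, pacing rate, or disease model.

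3. Follow one cell through baseline, veratridine, veratridine plus your candidate, and back to veratridine. Superfuse each for more than two minutes.

4. Save the last 50 seconds of each period as a continuous trace with the pulse times, and count peaks that have no matching pulse. Do not average beats, because that hides them.

5. Pair the counts by cell and report suppression as 1 − B/A, where A is the mean count in veratridine and B is the mean with your candidate added. Rescue may well be incomplete.

6. Look for events to resume when your candidate is withdrawn, since rundown can mimic protection. Check that 10 µmol/L ranolazine reduces them, and see whether your candidate alone alters ordinary transients.

Before calling a hit a selective late current blocker, measure its effects on late current, peak current, and sodium/calcium exchange individually.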